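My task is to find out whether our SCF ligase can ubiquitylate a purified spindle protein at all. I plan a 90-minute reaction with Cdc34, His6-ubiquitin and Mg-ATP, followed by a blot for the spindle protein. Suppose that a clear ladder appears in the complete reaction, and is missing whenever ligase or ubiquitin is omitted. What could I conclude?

I'm using a labelled substitute for a natural reactant, and labels can get in the way of particular partners. Bacterial proteins carrying a reporter at an unsuitable end can fail to be delivered into host cells, possibly because a signal is covered, and so be wrongly dismissed. Likewise, His6-ubiquitin can make one good substrate look poor while another of the same ligase reacts normally.

To mislead me, that suppression would have to feed into a negative verdict or a judgement of efficiency. I'm asking only whether modification can occur, and supposing that it clearly does. The tag might well be weakening my ladder, but a stronger ladder would give the same answer.

I'll run the reaction with the His6-ubiquitin as planned. If that ligase-dependent ladder appears, I'll record that the ligase can ubiquitylate this protein in vitro.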